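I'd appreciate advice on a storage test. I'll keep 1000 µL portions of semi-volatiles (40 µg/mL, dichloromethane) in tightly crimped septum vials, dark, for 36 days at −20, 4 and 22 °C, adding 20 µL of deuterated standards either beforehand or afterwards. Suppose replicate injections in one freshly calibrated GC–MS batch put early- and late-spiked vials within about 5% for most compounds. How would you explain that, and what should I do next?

I picture an analyte molecule spending 36 days dilute, dark and well dissolved in a fairly inert solvent. It has little to react with and little tendency to enter the headspace. A heavy compound might settle onto the glass at −20 °C, but should redissolve on warming and mixing. A deuterated twin added early shares that history and masks any loss, whereas one added late reveals it. Agreement therefore suggests that little was lost.

Could dichloromethane escape through the septum meanwhile? Some might, especially at 22 °C, though probably little through a tight, unpierced seal. My molecule stays behind, and the whole vial receives the same amount of standard either way. Even a 10% solvent loss would leave the analyte-to-standard ratio unchanged, so evaporation doesn't undermine the comparison.

What if my molecule has no twin and is measured against a different, sturdier deuterated compound? It could then decay equally in both vials while they still agreed. That is plausible for a few reactive compounds, but unlikely for most under these conditions, and the fresh calibration will show it as a late-spiked result below 40 µg/mL.

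I'd read the result as most compounds being stable for 36 days, to within about 5%, which is ordinary GC–MS scatter, so spike timing makes little difference. Next I'd use the existing data to confirm that late-spiked results are near 40 µg/mL, based on the original volume, with no decline from −20 to 22 °C. I'd examine the exceptions for temperature-dependent losses or new peaks and retest those against a freshly prepared solution. For compounds that pass, I'd adopt a 36-day holding time, routinely storing vials cold and dark, then warming and mixing them before use.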